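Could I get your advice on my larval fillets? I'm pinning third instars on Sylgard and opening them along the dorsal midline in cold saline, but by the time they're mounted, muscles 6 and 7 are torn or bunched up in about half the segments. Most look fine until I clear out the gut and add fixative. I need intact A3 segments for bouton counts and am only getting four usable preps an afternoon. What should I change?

You're probably nicking the muscles during gutting, then fixing them while they can still contract.

1. Dissect in cold, calcium-free HL3, adding 0.5 to 1 mM EGTA if twitching persists.
2. Cut the gut at both ends, snip its tracheal attachments and lift it out. Muscles 6 and 7 lie uppermost beside the ventral midline, so keep forceps clear.
3. Set the four corner pins after gutting, stretching only until flat.
4. Add 4% formaldehyde from the dish edge and fix for 20 minutes before unpinning.
5. Handle by the ends and mount muscle side up.

Inspect a few after each stage. Tears before fixation implicate forceps, tears during it suggest overstretching, and damage after mounting calls for coverslip spacers. One intact A3 hemisegment is still scorable.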